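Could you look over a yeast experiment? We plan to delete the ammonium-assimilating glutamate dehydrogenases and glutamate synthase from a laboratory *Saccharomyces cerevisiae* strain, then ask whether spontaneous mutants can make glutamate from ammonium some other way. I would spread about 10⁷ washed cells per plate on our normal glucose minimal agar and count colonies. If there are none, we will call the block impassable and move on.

A suppressor count holds only for the medium and cell number used. *Bacillus subtilis* without glutamate synthase gives no suppressors from about 10⁷ cells at 25 mM ammonium sulphate, but produces them at 134 mM with 74 mM urea. Neither that effect nor those amounts are established for yeast, so treat increased substrate as your starting point.

Add plates with several times your normal ammonium, checking that wild-type yeast tolerates them, and restreak any colonies on that agar. More ammonium cannot replace a missing enzyme activity, but run this selection before calling the block impassable.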